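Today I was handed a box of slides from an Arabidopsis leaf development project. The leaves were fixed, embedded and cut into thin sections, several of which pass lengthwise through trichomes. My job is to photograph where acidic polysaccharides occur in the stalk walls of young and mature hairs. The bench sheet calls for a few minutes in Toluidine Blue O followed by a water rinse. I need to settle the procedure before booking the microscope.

A wall can only turn purple once dye gets into it. That matters for whole trichomes detached by gentle stirring in chelator, whose undamaged walls probably slow its entry. I would give those about an hour before reading anything into their paleness.

My material is sectioned, though, so the knife has already exposed the wall interior, and I have no reason to lengthen the incubation. I will stain for the usual few minutes, rinse, mount in water, and photograph the pinkish purple regions as sites of acidic polysaccharides.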